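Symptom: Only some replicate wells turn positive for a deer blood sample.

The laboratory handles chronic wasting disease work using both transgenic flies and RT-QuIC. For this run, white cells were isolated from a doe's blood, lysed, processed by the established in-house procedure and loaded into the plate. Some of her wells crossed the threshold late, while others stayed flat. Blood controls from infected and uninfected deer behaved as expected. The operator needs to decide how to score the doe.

Likely cause: The sample may hold so few seeds that only some wells receive enough to react. Occasional spontaneous conversion of the substrate can look similar.

Check: Establish what went into the wells. When the material is heads from PrP flies that were fed blood, RT-QuIC can stay negative despite an infected donor, and the call has to come from PrP-dependent climbing loss and survival. This plate contains the doe's own cells, with no passage through flies. Amplification directly from blood can work, and the infected blood control shows that it worked in this run.

Action: Follow the normal procedure for a weak reaction.

1. Prepare a fresh aliquot and rerun it with more replicates.
2. Include an equal number of uninfected blood wells, processed identically, to reveal spontaneous reactions.
3. Keep the established threshold, cutoff time and required fraction of positive wells.
4. Report seeding as detected if the repeat meets those criteria. If it remains borderline, report it as inconclusive and request another sample or lymphoid tissue.

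A negative blood result alone does not exclude infection.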